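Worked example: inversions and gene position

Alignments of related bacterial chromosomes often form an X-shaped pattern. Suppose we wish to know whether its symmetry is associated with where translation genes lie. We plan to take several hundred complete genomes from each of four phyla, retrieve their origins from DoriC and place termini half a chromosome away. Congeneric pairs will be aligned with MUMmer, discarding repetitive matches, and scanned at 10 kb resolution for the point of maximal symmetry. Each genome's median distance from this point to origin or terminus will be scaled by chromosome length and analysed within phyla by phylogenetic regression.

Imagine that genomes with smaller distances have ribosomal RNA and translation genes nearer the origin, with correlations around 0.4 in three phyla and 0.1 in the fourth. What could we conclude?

Think of what a growing cell experiences. Forks leave the origin in both directions, so nearby genes spend more of each cycle in extra copies, which helps when ribosomes are in demand. An inversion symmetric about the origin preserves that dosage, whereas a lopsided one changes it and can unbalance the replichores. Your alignments record the rearrangements that survived, so the cell's condition at harvest is immaterial.

I would consider misplaced origins, since one error could both displace the apparent symmetry point and make translation genes seem farther from the origin. To generate your correlations, though, errors would probably need to reach a hundred kilobases or more in many genomes. DoriC combines strand skew, DnaA boxes and neighbouring genes, so errors that large should be exceptional and are unlikely to explain three phyla. Your approximate terminus adds no separate error to the symmetry measurement, because reflection on a circle has two fixed points exactly half a chromosome apart.

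You can conclude that, in three phyla, symmetry closer to the origin–terminus axis is moderately associated with origin-proximal translation genes, accounting for roughly 16% of the variance. The fourth shows little evidence of this. The pattern fits selection on gene dosage constraining inversions, but does not establish causation, since fast growth could favour both features.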